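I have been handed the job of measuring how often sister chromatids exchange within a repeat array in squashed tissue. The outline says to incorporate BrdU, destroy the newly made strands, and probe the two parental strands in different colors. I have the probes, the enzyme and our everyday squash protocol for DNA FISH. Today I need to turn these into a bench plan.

What could expose a probe target besides BrdU? Any break that exonuclease III can start from might do it, so I have to think about fixation. Our everyday mix contains 45% acetic acid, which can yield signal without BrdU after only 4–5 minutes, probably by breaking both old and new strands. I could end up calling false exchanges or overlooking true ones.

I will therefore use **13% acetic acid/4% formaldehyde**. Each milliliter takes 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. My solutions get 1 mM EDTA, except for the digest and the rinse before it.

1. I label for a single S phase, matching the timing to my cells.
2. I swell the tissue for 5–10 minutes in 0.5% sodium citrate and give it 4–5 minutes in the low-acid mix.
3. I squash, freeze in liquid nitrogen, lift the coverslip, dehydrate in ethanol and dry.
4. I rehydrate, apply RNase A for 15 minutes at 37°C, postfix in 4% formaldehyde/PBS, then dehydrate and dry again.
5. I stain for 15 minutes in 0.5 µg/mL Hoechst 33258 and deliver 5,400 J/m² at 365 nm.
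6. I rinse, then digest at 37°C for 15 minutes with 3 U/µL exonuclease III.
7. I wash, soak for 10 minutes in room-temperature 50% formamide/2× SSC, and dehydrate in cold ethanol.
8. I denature the probes alone, chill them, and hybridize at 37°C for 16 hours.

The recipe is based on practical work with fly testis rDNA, so I must validate it in my material. Tissue without BrdU will go through all eight steps and should stay essentially dark. If it does not, I will lower the acid until it does, provided I can still read the spreads. I also want to see the two colors on opposite sisters in labeled, unexchanged chromosomes before I score.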